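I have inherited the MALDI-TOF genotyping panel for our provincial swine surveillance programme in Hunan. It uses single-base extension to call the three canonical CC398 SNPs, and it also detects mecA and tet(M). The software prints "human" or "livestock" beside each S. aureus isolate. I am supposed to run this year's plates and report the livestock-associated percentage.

That percentage could be far too low. My panel recognises classic livestock CC398, while China's separate animal lineage, pig MRSA included, will print as "human". I will relabel those calls "classic lineage excluded" and have the isolates sequenced. Their recombination-masked core tree needs Chinese animal genomes, including methicillin-susceptible strains, beside human and international references. I will count isolates as regional livestock when supported clustering with animals coincides with missing immune evasion genes (scn, chp, sak). For corroboration I need tet(L), which the panel's tet(M) target does not cover. Uncertain placements will stay unresolved.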